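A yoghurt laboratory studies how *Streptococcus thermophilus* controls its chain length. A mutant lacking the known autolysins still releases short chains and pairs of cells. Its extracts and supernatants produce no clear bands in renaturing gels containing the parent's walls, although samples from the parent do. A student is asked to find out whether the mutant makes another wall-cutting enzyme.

**1. Recast the gels with autoclaved cells of a less cross-linked derivative of the parent. Why?**
Normal walls probably stay intact after limited cutting, whereas loosened walls may disperse and show a band.

**2. Could another strain, or stripped cells alone, serve instead?**
Either could hide the enzyme. Foreign walls may resist it, and removing wall polymers can abolish or boost activity. Test the derivative both stripped and unstripped.

**3. Is success assured?**
No. Evidence covers one enterococcal enzyme, so run identically prepared parental cells alongside. Blank lanes never prove absence.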